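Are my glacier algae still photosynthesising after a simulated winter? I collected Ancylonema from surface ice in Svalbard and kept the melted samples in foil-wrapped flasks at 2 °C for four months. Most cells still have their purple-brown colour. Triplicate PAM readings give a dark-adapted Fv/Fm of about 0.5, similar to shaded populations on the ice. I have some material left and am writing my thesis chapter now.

Fv/Fm can stay at a field-like 0.5 in algae with no measurable electron transport, because it only describes the potential of whichever photosystem II units still fluoresce. Neither pigment nor close triplicates rules that out.

Use your leftover material for rapid light curves. Dark-adapt all aliquots equally, for five minutes minimum, then give nine 20-second steps up to roughly 3,500 µmol photons m⁻² s⁻¹. These dark cells need strong light to saturate.

At every irradiance E, read F before the pulse and Fm′ during it. Relative electron transport is rETR = 0.5 × E × (Fm′ − F)/Fm′. If you see a real response, you can call them active. Fit rETR = E/(aE² + bE + c) and quote rETRmax = 1/(b + 2√(ac)).

If you see nothing, test filtered meltwater and some active algae before reporting undetectable transport. Whether such cells recover is uncertain, so give them favourable conditions and keep measuring for a week or more.

If you cannot run curves, write: "Variable fluorescence persisted, but photosynthetic activity was not established."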